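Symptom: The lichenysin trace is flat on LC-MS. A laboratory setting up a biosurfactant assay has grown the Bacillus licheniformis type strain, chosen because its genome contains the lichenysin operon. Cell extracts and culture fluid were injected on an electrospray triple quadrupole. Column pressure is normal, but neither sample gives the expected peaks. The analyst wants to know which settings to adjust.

Before retuning, grow, extract and inject a chemically confirmed lichenysin producer alongside your culture. The type strain can lack detectable lichenysin despite carrying the genes, so it cannot validate your assay.

If the producer also gives nothing, troubleshoot the procedure. If it gives peaks, confirm your strain by protein fingerprinting, then test cell-surface extracts and supernatants separately from several media over about 8–72 hours. Report persistent absence as "not detected under these conditions," since trace production remains possible. Develop the assay with the producer.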